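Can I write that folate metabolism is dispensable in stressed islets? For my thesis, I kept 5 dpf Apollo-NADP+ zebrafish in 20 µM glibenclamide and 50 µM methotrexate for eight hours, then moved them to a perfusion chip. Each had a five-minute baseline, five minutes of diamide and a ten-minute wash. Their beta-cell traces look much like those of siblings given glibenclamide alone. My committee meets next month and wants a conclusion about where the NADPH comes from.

Not yet, because your schedule can give matching traces even when folate cycling is active. Over many hours, methotrexate may also suppress NAD kinase. That could stop stressed cells from making the extra NADP+ which a folate block would leave stranded in its oxidised form.

Repeat the experiment with glibenclamide unchanged, so the cells still adapt, and hold back the methotrexate until sixty minutes before each fish is imaged. Run your original schedule beside it, with vehicle and unstressed siblings, using 10 to 15 fish per condition.

For each fish, take the anisotropy at 20 minutes minus that at 5 minutes. The signature to look for is a trace that rebounds with the usual half-time but settles below its starting level. Leave the fitted endpoint free, or you will mistake this for slowing. Check that resting values and diamide responses are comparable too.

A shortfall seen only with stress plus the short dose supports a folate contribution. Present NAD kinase to your committee as a hypothesis unless you also quantify NADP pools.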